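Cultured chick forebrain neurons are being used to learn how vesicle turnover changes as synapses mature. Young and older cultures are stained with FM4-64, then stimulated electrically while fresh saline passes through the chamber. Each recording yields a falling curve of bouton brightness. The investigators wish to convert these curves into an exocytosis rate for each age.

Perfuse about 1 mM Captisol, a cyclodextrin that captures dye, from the wash through the end of stimulation, and verify that FM2-10 fades no faster than FM4-64 in its presence.

To see why, treat each fusion as a race. Dye escapes for good at rate a, while membrane is retrieved at rate b. In this simple model, the fraction escaping is f = a/(a + b). If vesicles fuse at rate r, releasable fluorescence obeys dF/dt = −f × r × F. The curve therefore yields f × r. When escape and retrieval are equally quick, it gives half the real rate, and any change in retrieval with age distorts the comparison.

Flow only sweeps away dissolved dye, so it cannot ensure that a greatly exceeds b. A scavenger raises a, provided it is present at fusion. FM2-10 dissociates roughly thirty times faster, so if it adds no speed, f is probably near one. Then subtract the unreleasable signal and calculate r = −(dF/dt)/F. Otherwise, improve clearance. Findings differ among laboratories, so test both ages.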